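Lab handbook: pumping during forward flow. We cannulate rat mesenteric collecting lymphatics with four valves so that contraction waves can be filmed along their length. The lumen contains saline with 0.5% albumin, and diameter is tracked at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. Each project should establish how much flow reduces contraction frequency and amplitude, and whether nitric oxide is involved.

Add 1 mM L-arginine to the luminal solution for these long segments.

1. Fill tubing, pipettes and vessel with it. Otherwise even healthy long segments rarely respond at these gradients, probably because shear releases too little nitric oxide.
2. Report the responses as enhanced, because you supplied the precursor.
3. Test native dependence in separate, unsupplemented two-valve segments, which usually respond unaided. Record before and after 20–30 minutes of 100 µM bath L-NAME, since arginine often defeats this blocker.
4. Pilot your rig first, because the supporting evidence is limited.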